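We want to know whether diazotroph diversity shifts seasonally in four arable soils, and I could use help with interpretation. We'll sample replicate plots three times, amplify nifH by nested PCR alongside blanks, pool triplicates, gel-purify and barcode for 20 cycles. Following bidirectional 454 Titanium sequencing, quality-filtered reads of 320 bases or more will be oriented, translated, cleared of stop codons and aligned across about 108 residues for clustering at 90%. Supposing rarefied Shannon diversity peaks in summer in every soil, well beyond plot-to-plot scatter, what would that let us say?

My first thought is whether the sequencing could manufacture diversity. The 454 platform miscounts homopolymers, and the resulting frameshifts do not always create stop codons, so some will survive as spurious protein clusters. That can inflate absolute diversity. To produce this pattern, though, errors would have to be consistently commoner in summer samples. With dates mixed across runs, I see little reason for that, and Shannon diversity is less sensitive to rare errors than richness is. Frameshift correction would be a cheap check.

I also wonder about the long amplification. Nested PCR and barcoding distort proportions, and very scarce template in the other seasons could make those samples look less diverse. That would require few enough starting molecules to lose common types. Arable soil DNA typically supplies, roughly, hundreds to thousands of nifH copies per reaction, and triplicates are pooled. A severe bottleneck should also make replicate plots erratic, so a consistent peak well beyond their scatter argues against it. Primer preferences remain, but the same primers are sampling every date.

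I would therefore accept the result as a real seasonal difference in the diversity of amplifiable nifH sequences, at 90% amino acid identity, with summer highest of the three dates in all four soils. That reasonably supports a shift in the diazotroph community during the year sampled. I would examine richness and evenness separately to see which changed. It would not establish more diazotrophs, more nitrogen fixation, an annually recurring cycle, or whether weather, crop growth or fertiliser timing was responsible.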